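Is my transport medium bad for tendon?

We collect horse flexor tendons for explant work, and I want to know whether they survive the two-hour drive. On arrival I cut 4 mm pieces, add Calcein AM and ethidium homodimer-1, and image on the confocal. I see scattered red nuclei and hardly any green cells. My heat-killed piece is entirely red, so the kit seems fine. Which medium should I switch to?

Keep your medium until you have stained tendon straight after dissection. A killed piece cannot tell you whether living cells would turn green.

Dense matrix can leave live cells without calcein signal, probably because the dye enters poorly, while ethidium still finds the dead ones. Healthy outer annulus from intervertebral discs can appear a few percent viable when about nine cells in ten are alive. Small pieces do not prevent this, and I would not count on longer staining.

Run transported, fresh and killed tendon together, covering each region you sample:

1. Give the pieces an hour at 37°C in Collagenase P, 1 mg/mL in serum-free, high-glucose DMEM.
2. Move them to serum-free DMEM containing 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1 for another hour at 37°C, protected from light.
3. Wash twice, image promptly and calculate 100 × green/(green + red) over three or more fields.

Look for fresh tissue above roughly 85% and killed tissue near zero. This recipe rests on limited bovine disc evidence, so include undigested tendon controls too. They show whether digestion is needed and whether it strips out dead cells.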